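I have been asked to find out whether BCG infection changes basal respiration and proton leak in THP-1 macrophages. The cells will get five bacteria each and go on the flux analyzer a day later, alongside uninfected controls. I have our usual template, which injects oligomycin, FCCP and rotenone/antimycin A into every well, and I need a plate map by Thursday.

Both numbers depend on the background I subtract, and the template measures it after FCCP. With this many bacteria, FCCP followed by the inhibitors can drive oxygen consumption up, even past baseline. I could get negative respiration, or a believable positive value that overstates what BCG does.

So I will split both infected and control cells into two sets of at least six wells on one plate. One set follows the template. The other gets vehicle in place of FCCP, with identical timing.

After normalizing, I will average the lowest post-inhibitor readings of the vehicle wells and call that NM. Each condition needs its own, since infection alone can raise it. Basal respiration is then the last baseline reading minus NM, and leak is the oligomycin minimum minus NM.

The sets should overlap until the second injection, and leak should fall between zero and basal respiration. Evidence for this effect is limited, and an oxidative burst is only the likely cause, so I will compare the final rates myself. If they match, the ordinary calculation will do.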